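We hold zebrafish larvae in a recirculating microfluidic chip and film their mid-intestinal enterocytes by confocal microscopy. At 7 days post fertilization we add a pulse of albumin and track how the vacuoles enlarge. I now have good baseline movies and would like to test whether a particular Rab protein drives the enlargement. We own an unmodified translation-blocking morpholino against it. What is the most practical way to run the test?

Most people would inject eggs, but that oligo largely wears off before you film. Instead, bathe day 6 larvae in 20 µM plain morpholino for 24 hours, and maintain that concentration in the chip throughout the pulse. Give siblings a matched control oligo. No carrier is needed, because these enterocytes pinocytose luminal fluid and enough oligo gets past the endosomes to act. Expect partial knockdown in that segment alone. Few targets have been tested, so measure Rab protein there, allowing about 48 hours of exposure if it is stable.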